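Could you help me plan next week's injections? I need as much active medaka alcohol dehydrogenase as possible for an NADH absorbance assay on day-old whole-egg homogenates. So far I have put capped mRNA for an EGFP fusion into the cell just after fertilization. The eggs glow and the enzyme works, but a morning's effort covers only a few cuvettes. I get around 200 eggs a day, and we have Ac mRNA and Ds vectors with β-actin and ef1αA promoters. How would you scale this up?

Use the ef1αA vector and inject it into the yolk. Expect something like 3.5 times the activity that the same plasmid gives in cytoplasm.

You need both changes. In the cell, either plasmid will roughly match your mRNA, and in yolk only ef1αA improves much. Aiming at the cell makes sense when the embryo itself must express the protein, but your homogenate also collects what is made outside it.

1. Clone your fusion behind ef1αA in the Ds vector.

2. Prepare 10 ng/µL plasmid with 100 ng/µL Ac mRNA. Going up to 20 ng/µL plasmid costs eggs without adding expression, and dropping to 1 ng/µL reduces output.

3. Settle one-cell eggs into wells without lining up the cell. Place the tip within the yolk and inject 2–4 nL.

4. Allow five eggs for every four you would normally use. Expect to lose about a third, compared with about a sixth after cytoplasmic injection. Even if 200 is your ceiling, you should come out about threefold ahead.

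5. Hold them at 28°C and harvest at one day, because waiting longer loses activity. Almost all survivors should glow, mainly in the yolk, which is the pattern you want.

6. Homogenize the fluorescent eggs with their yolk, beginning with 40 in 50 µL of buffer. Spin, and assay the supernatant alongside uninjected lysate to account for native activity.

The expected gain is based on limited work with luciferase in one strain, so check it on your first day. Divide the eggs between the two sites, including any other construct you are considering. For each group, multiply dehydrogenase activity per positive egg by the fraction surviving and the fraction of survivors fluorescing. Choose on that product, since the proportion of green eggs alone will tell you little. If you later want a transgenic line, return to cytoplasmic injection.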